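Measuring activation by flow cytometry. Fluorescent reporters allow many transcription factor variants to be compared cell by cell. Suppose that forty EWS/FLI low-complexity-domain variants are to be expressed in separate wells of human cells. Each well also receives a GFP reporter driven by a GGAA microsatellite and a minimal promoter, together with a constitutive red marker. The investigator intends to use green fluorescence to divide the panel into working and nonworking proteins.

This design establishes whether the repeat alone is sufficient for each variant, but it cannot establish that a variant is inactive. In luciferase assays in HEK293-EBNA cells, the DAF mutant barely stimulates an isolated repeat while equalling wild type on the native NR0B1 promoter. In A673 sarcoma cells it is partly active. Whether a fluorescent assay of other variants splits in the same way must be checked, so the panel needs two reporters from the beginning.

For the second reporter, place roughly 1.6 kb of native promoter, with its microsatellite and transcription start site, ahead of promoterless GFP. The minimal reporter should carry the identical repeat. Prepare a repeat-free copy of each, and assign the response to the microsatellite only when its removal reduces induction.

Run all variants on both reporters with wild type, empty vector and an EWS-domain deletion, confirming comparable protein levels. Among transfected cells, take the green/red ratio and divide by the empty-vector ratio to obtain F. Activity may conveniently be expressed as (F_variant − 1)/(F_wild-type − 1), with variation among deletion replicates marking the inactive range. Do not average the two scores, since that conceals any disagreement.

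A bright native reporter also has limits. A claim of wild-type strength requires titration at matched protein levels, where equality only at high doses points toward saturation. A claim of full function requires endogenous measurements. One workable approach uses A673, the only line in which bench experience finds it reliable: deplete EWS/FLI by shRNA on day 1, add the variant on day 5 and harvest for RNA sequencing on day 16. Judge many targets against wild-type rescue, itself only about three quarters complete, and test colony formation separately in soft agar.

A variant that is dark on the repeat but bright on the native promoter should be retained for these tests.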